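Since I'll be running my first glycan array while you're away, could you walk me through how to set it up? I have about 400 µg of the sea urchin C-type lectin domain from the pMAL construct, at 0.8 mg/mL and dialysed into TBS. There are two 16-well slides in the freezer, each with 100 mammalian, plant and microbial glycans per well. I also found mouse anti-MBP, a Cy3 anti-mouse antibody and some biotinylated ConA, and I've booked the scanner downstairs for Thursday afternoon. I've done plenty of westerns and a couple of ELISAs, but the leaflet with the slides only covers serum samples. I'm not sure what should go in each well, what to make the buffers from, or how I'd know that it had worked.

Treat it like a small ELISA, with lectin, anti-MBP and Cy3 antibody in turn, and keep calcium in every incubation and wash because C-type lectins usually need it.

1. Make wash buffer from 20 mM Tris pH 7.4, 150 mM NaCl, 5 mM calcium chloride and 0.05% Tween 20. Add 1% BSA for binding buffer. Avoid phosphate, EDTA and milk. If the slide carries starch-type glucans, which MBP binds itself, add 10 mM maltotriose to the lectin, MBP and antibody solutions, and try 1 mM in their washes. Maltose competes less well and can leave false positives.
2. Before Thursday, borrow Cy3-streptavidin, since your antibodies won't detect ConA, some plain MBP and, if needed, maltotriose.
3. Warm one slide in its sealed packet, fit the gasket and block as the leaflet directs, or for an hour in binding buffer. Keep the second for a repeat.
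4. Spin the lectin for 10 minutes at full speed to remove aggregates. Plan eight conditions in duplicate: lectin at 2, 10, 50 and 200 µg/mL, lectin at 50 µg/mL with 10 mM EDTA replacing calcium, MBP at 150 µg/mL, antibodies only, and ConA at 10 µg/mL. At a typical 100 µL per well, this uses about 65 µg of lectin. Keep maltotriose out of one MBP well, for comparison, and both ConA wells, since it inhibits ConA.
5. Incubate covered for an hour at room temperature, rocking gently, then wash four times. Never touch the surface or let it dry.
6. Add anti-MBP at about 5 µg/mL for an hour, wash, then add Cy3 antibody at 2 µg/mL for an hour in the dark. ConA wells get buffer, then streptavidin at 1 µg/mL.
7. Wash, rinse without Tween, dip briefly in water and spin dry. Scan at 532 nm and 10 µm resolution, keeping the brightest spots below saturation.

It has worked if ConA lights up the mannose glycans, duplicates agree and the antibody wells are dark apart from any printed markers. Believable hits rise with concentration, are absent with MBP and usually vanish with EDTA. Check that MBP lights up starch-type spots only without maltotriose. Blocking could also hide real lectin binding to those glucans.

If only the controls work, boost avidity on the second slide by premixing lectin at 20 µg/mL with anti-MBP and secondary, roughly 4:2:1 by mass, for 30 minutes on ice.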